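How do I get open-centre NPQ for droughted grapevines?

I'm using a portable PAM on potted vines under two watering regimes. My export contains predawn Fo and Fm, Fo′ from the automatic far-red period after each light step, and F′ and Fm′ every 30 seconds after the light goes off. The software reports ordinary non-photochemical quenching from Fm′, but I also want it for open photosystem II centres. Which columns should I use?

Test your PAM on an inert fluorescent standard before using the Fo′ column. Keep your vine settings, divide the signal with far-red by the signal without, and check a non-fluorescent blank for an additive offset. If the ratio differs from one, divide all readings collected under far-red by it.

The reason is that onboard far-red sometimes boosts the measuring light. Your true drop from Fo may be just a few percent, so a boost of similar size could erase it.

Afterwards, take the photosystem I background off every column (measure it, or bracket 30% of Fo). You want NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Recompute NPQclosed = Fm/Fm′ − 1 from the corrected values too.

Your recovery data provide a check. For each leaf, fit y = Fm/F′ − 1 against x = NPQclosed. Since F′ immediately precedes Fm′, the slope estimates NPQopen/NPQclosed with almost no time for relaxation. Expect an intercept near Fm/Fo − 1. Use only points where centres have almost fully and equally reopened, which excludes anything under actinic light.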